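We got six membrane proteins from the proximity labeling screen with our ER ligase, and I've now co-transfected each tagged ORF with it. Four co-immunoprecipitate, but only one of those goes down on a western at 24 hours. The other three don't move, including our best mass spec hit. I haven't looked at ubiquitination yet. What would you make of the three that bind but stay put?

I wouldn't write them off. Overexpressed membrane proteins can swamp ERAD, so real substrates may bind without visibly dropping, especially when the ligase's partners are limiting. They could also be cofactors or regulators, which often top proximity lists, or simply neighbors sharing a detergent micelle.

First, repeat with five- to twentyfold less candidate plasmid, around 25 to 100 ng per six-well, against vector, wild-type and catalytically dead ligase. Add a cycloheximide chase at 0, 2, 4 and 8 hours, with your responder as the positive control. If the ORFs are CMV-driven and still don't move, try a promoter that is weaker in your cells, such as SFFV U3 in HeLa, since diluted plasmid can still overload individual cells. Keep the CMV versions for co-IPs. In parallel, knock down the ligase and blot the endogenous proteins where antibodies exist. That is the stronger test, since the native ligase may already be doing all it can.

Then check ubiquitination after four hours of 10 µM MG132. Lyse in 1% SDS with 10 mM N-ethylmaleimide and dilute tenfold into Triton buffer before the IP, so you don't score the ligase's own ubiquitin chains.

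A protein that is stabilized by ligase loss and ubiquitinated only with active ligase is very likely a substrate. Ubiquitination without turnover suggests a nondegradative role or limiting extraction. If you see neither, test for a cofactor by knocking it down and asking whether your responder is stabilized. Include an unrelated ER membrane protein in the co-IPs to see how much binding is background.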